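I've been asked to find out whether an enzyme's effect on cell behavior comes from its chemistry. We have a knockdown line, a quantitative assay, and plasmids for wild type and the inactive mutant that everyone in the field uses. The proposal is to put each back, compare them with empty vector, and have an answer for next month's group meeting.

The weak point is letting one mutant speak for every inactive form. RNase L shows how that can go wrong. Its nuclease-dead R667A doesn't restore control of migration or androgen signaling in depleted prostate cancer cells, while Y312A, seemingly inactive through an altered activator contact, restores both. I can't assume my enzyme behaves like one variant of another protein, but I can find out.

So my first priority is cloning a mutant disabled by a separate route, ideally a single substitution at an activator contact, to run alongside the standard one. I need protein levels and activity from the very cells I assay. Low expression could explain a failure, and leftover activity could explain a rescue, which would send me looking for another variant.

Next I'll remove the catalytic domain, leaving the interaction domain whole, and test that in knockouts so native enzyme can't contribute.

Failure across the mutants will let me present catalysis as a plausible requirement. I'll declare it unnecessary only with rescue from both an undetectably active mutant and the deletion.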